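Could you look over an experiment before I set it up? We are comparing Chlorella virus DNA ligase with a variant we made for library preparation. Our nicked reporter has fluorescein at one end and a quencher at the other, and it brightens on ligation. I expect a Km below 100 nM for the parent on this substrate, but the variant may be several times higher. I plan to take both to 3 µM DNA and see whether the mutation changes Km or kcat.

First establish how much reporter you can use, because that decides whether this comparison will work. Beacons can brighten late at high concentrations, depressing apparent rates. That could lower the variant's fitted Km and kcat and disguise the mutation's effect.

1. Run both enzymes at eight concentrations spanning 10–225 nM, in triplicate with saturating ATP.

2. Scout 300, 600 and 1,200 nM for lags or falling rates, and cut off safely below them. A ceiling near 300 nM is only a tentative guide, especially with your dye.

3. Check any downturn across the range on a urea gel, using labelled, quencher-free DNA and matched reactions stopped early. Consider inhibition only if fraction ligated × concentration also declines. Retain lag-free points that agree with the gel.

4. Divide valid slopes by the sealed calibration slope minus the nicked one. Fit v = Vmax[S]/(Km + [S]) and take kcat = Vmax/[E].

Reaching twice Km gives usable but imprecise estimates. If the variant's Km approaches or exceeds the ceiling, compare the enzymes by gel time courses.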